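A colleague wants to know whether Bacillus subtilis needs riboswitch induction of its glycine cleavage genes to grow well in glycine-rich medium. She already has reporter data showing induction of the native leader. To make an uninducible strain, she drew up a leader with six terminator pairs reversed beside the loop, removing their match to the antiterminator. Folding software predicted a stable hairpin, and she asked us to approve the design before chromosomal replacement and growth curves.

Hold the replacement, because this strain could express the genes constantly. Reversing as few as four pairs beside the loop can compromise a terminator whose complementarity, GC content, and U-tract are all intact. Normal growth would then seem to show that induction is dispensable, although the genes were never off. Predicted stability cannot exclude this.

Choose the allele in the reporter first. Reverse one pair, then two, then three and onward, starting separately at each end of the stretch shared with the antiterminator. Skip no sizes, since the workable range may be only two or three reversals. Evidence for these numbers is limited to a single terminator, and hers may differ.

Give each allele, including the native one, a partner lacking the aptamer and the antiterminator's upstream strand. Divide that partner's fluorescence by a no-terminator reporter's, subtracting cell background from both. A ratio clearly above the native value reveals terminator damage and disqualifies the allele.

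For the growth curves, integrate the smallest passing allele whose full leader stays low with and without glycine. Confirm with one from the opposite series.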